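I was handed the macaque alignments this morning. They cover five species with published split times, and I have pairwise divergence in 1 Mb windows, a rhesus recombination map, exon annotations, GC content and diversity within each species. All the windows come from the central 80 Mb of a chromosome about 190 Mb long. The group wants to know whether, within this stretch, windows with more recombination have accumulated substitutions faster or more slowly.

A rushed answer would overstate my precision by counting ten species pairs as ten independent observations. Pairs spanning the same ancestral node are nearly duplicates, so I need to allow for that.

Do I also need to drop any windows? That matters when heavily recombining chromosome ends diverge faster, because they can make the overall relationship positive while the interior one is negative. My windows stop about 55 Mb short of either end, and the question concerns only this stretch. I can use them all in the usual way.

First, I will plot divergence along the region for successively deeper splits and confirm that gene positions and recombination are broadly conserved.

Second, I will compute each pair's covariance between divergence d and recombination X. With split time T and substitution rate k, I expect

Cov(d, X) ≈ Cov(ancestral diversity, X) + 2T·Cov(k, X).

Third, I will plot covariance against T and halve the slope to estimate Cov(k, X). Correlation would blur this, because the spread of divergence grows with time.

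Fourth, I will compare the change with the diversity–recombination covariances in the living macaques. If it is far larger, bigger ancestral populations are an unlikely explanation.

Fifth, I will repeat the calculation with exon density, where constraint predicts an increasingly negative covariance, and see whether exons or GC content account for the recombination trend.

Last, I will get intervals by resampling the same genomic blocks for all pairs.

A negative, falling covariance would indicate slower substitution where recombination is higher, consistent with purifying selection. A rising one would fit GC-biased gene conversion or positive selection. Neither excludes mutation rate variation. Findings on this relationship are mixed between labs, so I will report it for these 80 Mb and check other regions before generalizing.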